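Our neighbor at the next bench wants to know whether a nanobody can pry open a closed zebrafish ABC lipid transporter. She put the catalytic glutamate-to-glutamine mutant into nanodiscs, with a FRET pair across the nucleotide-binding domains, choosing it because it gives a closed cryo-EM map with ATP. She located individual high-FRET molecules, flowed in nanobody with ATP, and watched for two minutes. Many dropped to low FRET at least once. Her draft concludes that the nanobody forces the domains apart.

Measure how long the molecules stay closed without nanobody before interpreting any opening. A closed map is compatible with molecules that open often and quickly close again. Blocking hydrolysis leaves closure free to reverse, so the mutation prolongs the closed state enormously in some transporters and hardly at all in others. If her mutant's lifetime were one minute, nearly nine in ten would open unaided within two minutes.

She should begin with three nanobody-free samples in the same nanodiscs, all containing 5 mM Mg-ATP and saturating substrate. These are the mutant, wild type alone, and wild type with 1 mM orthovanadate. Vanadate retains ADP after hydrolysis and therefore requires active enzyme. It can also leave a transporter mostly open, so neither trap can be assumed to be better.

Next, she should incubate until the high-FRET fraction in fresh fields stops rising. Ten to twenty minutes is only a first guess. The ligands must remain in the chamber throughout.

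She should then dim the laser and lengthen the frames until traces outlast both the untrapped dwell and her two-minute assay. Frames of 300 ms are a reasonable start, although they can hide brief openings. These settings come from MRP1 and may need adjusting for her protein.

For each sample, she should measure the closed fraction and the closed dwells, reporting molecules that never close and omitting them from the kinetics. Irreversible signal loss gives the bleaching rate, while reversible FRET drops mark openings. Dwells ended by either event are corrected with 1/τ_closed = 1/τ_observed − k_bleach.

Finally, she should choose a well-populated trap that clearly outlasts wild type alone. The fraction opening spontaneously during her assay is 1 − exp(−120/τ_closed), with time in seconds, so holding it near one in ten takes a lifetime of about twenty minutes. Whether or not either trap achieves that, her conclusion requires the nanobody to shorten closed dwells relative to a matched buffer injection.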